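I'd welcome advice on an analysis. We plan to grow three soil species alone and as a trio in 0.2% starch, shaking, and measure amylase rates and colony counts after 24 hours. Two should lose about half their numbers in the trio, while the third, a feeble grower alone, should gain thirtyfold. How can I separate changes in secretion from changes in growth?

You need to know what each population would make at a size it doesn't normally reach alone. Simple proportion is an unsafe guess, because a product that builds towards a limit responds strongly to numbers when they are low and barely at all when they are high.

Amylase can behave this way. Multiplying solo activity per cell by trio counts could exaggerate your third species and shortchange the other two, creating apparent secretion changes in either direction.

Measure activity against final density for each of the three alone, spanning both sets of counts at your usual starch level and harvest time. Boost the feeble one with partners' spent medium, beginning at 1:40 to 1:10. Ultrafilter it first, check that no activity remains, and see whether both donors give the same curve.

Fit saturating curves, checking them against proportional fits. Sum them at trio counts to get P, and at solo counts to get S, which should match your benchmark, the plain sum of measured monoculture rates. With observed activity O, report P − S for growth and O − P for apparent secretion change. Give both with propagated errors, since they can partly cancel.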